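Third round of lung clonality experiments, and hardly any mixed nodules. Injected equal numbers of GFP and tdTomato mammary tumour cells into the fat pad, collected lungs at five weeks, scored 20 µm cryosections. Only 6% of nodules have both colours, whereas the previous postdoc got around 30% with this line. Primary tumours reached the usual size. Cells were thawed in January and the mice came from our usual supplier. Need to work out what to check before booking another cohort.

My best bet is that one colour has taken over the primary tumours, which normal tumour size wouldn't reveal. The quickest check is to tally the single-colour nodules I've already scored, mouse by mouse. If they're mostly one colour, many polyclonal nodules will look monoclonal: for two-cell seeds, a shift from 50:50 to 95:5 would take 30% mixed down to about 6%. Sections of the primaries should confirm it, and will also show whether the colours sit in large separate patches, which gives single-colour clusters even at an even overall ratio.

If there's a skew, I'll run both January stocks on the cytometer, test for mycoplasma, and follow a 1:1 co-culture for two weeks. Many dark cells would mean reporter loss and a re-sort, while a drifting ratio would mean unequal growth and a return to earlier vials. If culture stays balanced but tumours don't, reporter rejection is plausible in immunocompetent mice, and I'd need tolerant or immunodeficient hosts. For patchiness, I'll mix single-cell suspensions thoroughly just before injecting and match the postdoc's cell number and Matrigel use.

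If the primaries are balanced and intermingled, scoring is the next suspect. One 20 µm section can miss a minority colour, and small nodules are less often mixed. I need the postdoc's size cutoff, definition of mixed, and whether they used serial sections or whole lobes. Rescoring their images blind, then following 30 to 50 of my nodules through serial sections, should settle it. I'll also stain a few sections with anti-GFP and anti-RFP, since native fluorescence, especially GFP, suffers with poor fixation or freezing unfixed.

I'll hold off booking until those checks are done. If they all come back clean, the fallback is a pilot of four or five mice per group comparing my cells with the postdoc's earliest vials, saving some injection mix and half of each primary for flow.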